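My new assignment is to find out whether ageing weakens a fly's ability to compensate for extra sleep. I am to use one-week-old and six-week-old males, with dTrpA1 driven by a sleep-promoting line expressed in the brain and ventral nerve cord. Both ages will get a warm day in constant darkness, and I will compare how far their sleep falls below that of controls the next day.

An age difference might reflect ageing cord cells instead of ageing homeostasis. For at least one driver, suppressing cord expression with tsh-Gal80 removes the next-day fall in dark-housed males while preserving induction. Parental controls would miss that.

I don't know how my line behaves, so at each age I'll run it with and without tsh-Gal80, include parents, and verify suppression with GFP. I'll compare baseline-corrected induction and recovery separately. Wherever induction holds but the fall shrinks, I'll report that Gal80-sensitive cells contribute and won't use the original fall to measure compensation.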